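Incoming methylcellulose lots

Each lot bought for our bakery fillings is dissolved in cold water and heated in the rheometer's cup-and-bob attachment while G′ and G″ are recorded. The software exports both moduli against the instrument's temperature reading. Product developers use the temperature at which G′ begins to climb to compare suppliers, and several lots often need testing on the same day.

Choose a heating rate slow enough that slowing further leaves the onset unchanged.

1. Test fresh portions at 0.2, 0.5, 1 and 2 °C/min, because a single quick run can read low, possibly from the sensor trailing the solution.
2. Plot onset against rate and adopt the slow plateau. Go slower if there is none.
3. Verify the error's direction with an immersed thermocouple, since reports conflict and methylcellulose may behave differently.
4. Record the climb as an association onset, because it can come before both setting and clouding.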